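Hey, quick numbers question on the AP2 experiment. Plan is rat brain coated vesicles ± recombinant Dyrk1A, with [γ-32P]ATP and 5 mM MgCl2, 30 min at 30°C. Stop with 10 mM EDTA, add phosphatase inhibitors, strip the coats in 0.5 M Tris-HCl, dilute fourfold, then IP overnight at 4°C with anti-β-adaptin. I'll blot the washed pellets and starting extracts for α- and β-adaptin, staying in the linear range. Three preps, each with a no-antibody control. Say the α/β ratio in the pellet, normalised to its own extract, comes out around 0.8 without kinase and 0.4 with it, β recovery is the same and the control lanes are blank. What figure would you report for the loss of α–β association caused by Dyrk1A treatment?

Let's start with what the ratio measures. We pull on β and ask how much α comes with it. Dividing by the ratio in each starting extract corrects for any difference in how much of the two subunits was stripped from the vesicles. With equal β recovery, blank controls and linear blots, a lower value means less α retained per β.

We might wonder whether the stop solution splits AP2, since 10 mM EDTA will take up essentially all of the 5 mM magnesium. However, α and β are held in the complex by extensive protein contacts that do not depend on magnesium, and adaptors are routinely handled intact in buffers containing chelators. Both arms also receive the same EDTA, Tris and overnight incubation. To create our difference, the EDTA would have to act selectively on the kinase-treated sample, which would still make the difference dependent on Dyrk1A. The control value of 0.8 also suggests that most of the association survives the handling.

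We could also ask whether phosphorylation hides the α epitope and mimics a loss. That would weaken the α signal in the treated extract as well as in its pellet, so our normalisation should largely cancel it. It would take both a phosphorylation-sensitive antibody and strong enrichment of modified α in the pellet to produce a twofold artefact, and we have no reason to expect that combination.

So we take 0.4 divided by 0.8, which leaves half of the control association, and report an approximately 50% reduction in α-adaptin co-precipitating with β-adaptin after Dyrk1A treatment. The absolute drop is 0.4 ratio units, but the loss should be expressed relative to the no-kinase control. We would calculate it within each preparation and give the mean and spread of the three.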